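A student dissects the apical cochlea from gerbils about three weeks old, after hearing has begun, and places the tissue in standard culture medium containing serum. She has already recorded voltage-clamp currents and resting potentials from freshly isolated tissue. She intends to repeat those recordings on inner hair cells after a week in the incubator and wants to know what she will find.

**1. Will she get recordings, and what will they show?**

She should, because these cells remain recordable for at least eight days. However, they regress. Fast BK current, normally nanoamperes, disappears by about day 5, leaving a large, slow delayed rectifier. The immature inward rectifier I_K1 returns, reaching roughly 100 pA by day 8. These are approximate guides based on few cells.

**2. How can she detect the change?**

She should measure BK near −25 mV, 0.7–1 ms after stepping from −84 mV. Hyperpolarising steps from −64 mV reveal I_K1 as an activating, inwardly rectifying current, provided she avoids fitting leak at very negative voltages. Resting potential can mislead, because I_K1 can replace the mature KCNQ4 current with little voltage change.

**3. How can she retain more BK current?**

She should buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, checking the concentration for her medium. Millimolar calcium closes most resting transducer channels, whereas endolymph-like calcium increases the depolarising current that maintains maturity. Fresh tissue and equally aged untreated cultures will show how much she preserves.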